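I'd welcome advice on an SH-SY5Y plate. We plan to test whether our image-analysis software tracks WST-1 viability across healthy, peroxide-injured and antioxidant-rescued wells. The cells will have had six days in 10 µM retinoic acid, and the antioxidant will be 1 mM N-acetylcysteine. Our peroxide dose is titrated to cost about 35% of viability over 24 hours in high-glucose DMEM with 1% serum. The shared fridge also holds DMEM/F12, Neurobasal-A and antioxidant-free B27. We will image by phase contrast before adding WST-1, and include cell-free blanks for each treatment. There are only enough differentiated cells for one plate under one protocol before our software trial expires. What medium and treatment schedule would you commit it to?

With one plate, you need three well-separated conditions, and the only calibrated quantity is a peroxide dose in high-glucose DMEM with 1% serum. The straightforward choice is to keep that medium and give N-acetylcysteine before and during injury.

If such a plate failed despite careful handling, I would first suspect that the peroxide had disappeared before injuring the cells. Pyruvate consumes peroxide, and high-glucose DMEM comes with or without it. However, your titration already accounts for whatever that formulation contains. The danger arises mainly if you switch, and both DMEM/F12 and Neurobasal-A normally contain pyruvate. Adding B27, even without antioxidants, would also change the conditions.

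Could low serum damage the healthy controls? Over one day, that is unlikely to matter much. Differentiation can shift peroxide sensitivity, so I am assuming you titrated on similarly differentiated cells. Direct scavenging by N-acetylcysteine would complicate a claim about neuroprotection, but your software only needs surviving cells, however they were spared.

The readout deserves more care, because a thiol can reduce WST-1 without cells and imitate rescue. Your blanks help, although leftover thiol may differ between wells with and without cells. Replacing the medium before the assay largely removes that problem.

I would commit the plate to the exact DMEM formulation used for titration, including its pyruvate content, with 1% serum and retinoic acid handled as it was then. After day six, move all wells into it, giving the rescue wells 1 mM neutralized N-acetylcysteine for two hours. Add freshly diluted peroxide to the injury and rescue wells, leaving the antioxidant present, and give the healthy wells vehicle. Image at 24 hours. As the one added precaution, gently exchange every well, blanks included, into fresh treatment-free medium before adding WST-1. I am fairly confident you will get measurable injury and at least partial rescue, though less sure that the loss will land exactly on 35%.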